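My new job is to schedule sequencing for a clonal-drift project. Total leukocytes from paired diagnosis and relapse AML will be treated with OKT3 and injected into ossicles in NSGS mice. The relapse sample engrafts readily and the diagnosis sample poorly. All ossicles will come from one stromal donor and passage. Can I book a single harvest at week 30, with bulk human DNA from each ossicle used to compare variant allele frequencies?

My first thought is variation between niches, but the shared donor and passage take care of most of that.

What bothers me more is that both groups rely on the host clearing a marked contaminant from an out-of-the-way site. Clearance is probably weaker there than in blood, and any survivors will do best where competition is slightest. Identical handling could then damage just one side of a comparison.

For us, that means patient T cells in the diagnosis mice. Locally injected, poorly engrafting AML can give way to graft-versus-host disease despite OKT3, whereas vigorous AML appears to keep T cells down. I could be forced to harvest that group months early. T-cell DNA would also dilute the leukemia's variants, and I might report that clones had shrunk. Other labs have had mixed outcomes, so this is something to check, and healthy relapse mice won't settle it.

I'll ask to inject both groups intravenously, since we have no T-cell control besides OKT3 and ossicles become colonized about as well, without irradiation. Each mouse will get 0.4–1.0 million cells, unwashed after 15–30 minutes with 1 µg per million. I'll book week 30 provisionally, allowing for earlier humane endpoints, and review CD3 in monthly bleeds before confirming it. For sequencing, I'll sort blasts from each ossicle and compare replicate mice against the input.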